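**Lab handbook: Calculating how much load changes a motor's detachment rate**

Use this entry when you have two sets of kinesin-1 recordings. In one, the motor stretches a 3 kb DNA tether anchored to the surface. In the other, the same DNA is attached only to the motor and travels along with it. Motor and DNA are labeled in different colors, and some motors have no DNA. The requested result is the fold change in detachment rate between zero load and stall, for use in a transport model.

1. **Calculate the zero-load rate from DNA-free motors, as 1/τ_bare.** Trailing DNA seems a matched control because its drag is negligible. However, its slow diffusion probably lets detached motors rebind unseen, lengthening runs by roughly 35-50%. That baseline could inflate your fold change by the same proportion.

2. **Score DNA-colocalized runs separately.** Pooling hides the difference. Fit both groups with the same minimum duration and bootstrap their ratio. Recordings should capture long runs even if the mean doubles.

3. **Estimate p = 1 − τ_bare/τ_cargo.** This is the probability that cargo converts escape into rebinding, assuming brief gaps and unchanged intrinsic detachment. Merged runs still look exponential.

4. **Count backward slips as detachments under tension, and do not apply the cargo factor.** Recoil exposes these events, except below your spatial resolution. Divide detachments by total time at stall, then multiply by τ_bare for the fold change.

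5. **Check the explanation, because the evidence is limited.** Velocity should be unchanged, DNA alone should not stick, and shorter DNA or higher salt should shrink the ratio.

6. **Report both unloaded durations.** Readers can then see how much the baseline matters.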